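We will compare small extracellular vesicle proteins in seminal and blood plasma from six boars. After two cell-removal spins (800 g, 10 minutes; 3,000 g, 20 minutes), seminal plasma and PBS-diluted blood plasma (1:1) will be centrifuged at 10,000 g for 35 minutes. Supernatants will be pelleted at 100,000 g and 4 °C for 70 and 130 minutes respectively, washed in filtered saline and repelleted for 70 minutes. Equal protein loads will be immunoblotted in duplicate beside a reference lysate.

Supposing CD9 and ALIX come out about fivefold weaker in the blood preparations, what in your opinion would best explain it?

With equal protein loads, each band reports how much CD9 or ALIX is present per microgram of pelleted material. The explanation therefore depends on what else contributes to that protein.

One possibility is that large vesicles or cell fragments survive clearing and bulk out the blood pellet. To dilute the markers fivefold, they would have to supply at least about 80% of its protein while carrying little of either marker. However, the 800 g and 3,000 g spins remove cells and nearly all platelets, and 35 minutes at 10,000 g removes most remaining fragments and large vesicles. Both fluids receive these steps, and diluting the blood plasma lowers its viscosity and helps clearance. Platelet fragments would also bring CD9 with them. Such carryover is an implausible source of a difference this large.

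The starting fluids differ much more. Boar seminal plasma is rich in vesicles from the epididymis and accessory glands. Blood plasma contains roughly 60–80 mg/mL of protein, of which vesicles make up a tiny fraction, and its lipoproteins outnumber vesicles by orders of magnitude. Some albumin, immunoglobulin, protein aggregates and lipoproteins accompany vesicles at 100,000 g, and one wash removes them only partly. Even slight carryover can outweigh the vesicle protein. The longer blood spin helps recover vesicles from a viscous fluid, but it also brings down more of this material.

Vesicles from different tissues can carry different amounts of each marker, which these blots cannot measure per vesicle. Still, a similar fall in a membrane protein and an internal protein is just what dilution by other material would produce.

The best explanation is that small vesicles make up a smaller share of the protein in the blood preparations, with co-isolated plasma proteins and lipoproteins occupying much of each lane.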